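Can a faint memory produce the same response as a firm one? Honeybees trained on a scent mixture may extend the proboscis equally often to every ingredient, revealing unequal learning only when the scents are greatly diluted. A concentrated scent probably triggers even a weak memory. Any response at full stretch can conceal differences in this way.

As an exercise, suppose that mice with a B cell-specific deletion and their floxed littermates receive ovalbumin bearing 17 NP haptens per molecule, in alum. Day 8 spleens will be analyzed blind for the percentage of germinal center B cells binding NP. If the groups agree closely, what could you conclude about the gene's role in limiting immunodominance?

The solution begins with the strength of the challenge, since agreement means little when neither group could score much higher. Heavy haptenation corresponds to concentrated scent, and the NP percentage to proboscis extension. Avidity already drives OVA-specific rivals almost out of the germinal center, so further dominance would go unseen and the gene could wrongly be called dispensable.

The question would remain open. Repeat with fewer haptens per molecule, which, unlike diluting a test scent, alters the contest itself. Pilot about 3 NP per OVA for an OVA-led response and about 9 for an NP-led one. Stain for both populations and compare their ratio between genotypes. Loss of a restraint should strengthen whichever specificity normally leads. A shift toward the same specificity under both conjugates would instead suggest a repertoire or antigen-specific effect.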